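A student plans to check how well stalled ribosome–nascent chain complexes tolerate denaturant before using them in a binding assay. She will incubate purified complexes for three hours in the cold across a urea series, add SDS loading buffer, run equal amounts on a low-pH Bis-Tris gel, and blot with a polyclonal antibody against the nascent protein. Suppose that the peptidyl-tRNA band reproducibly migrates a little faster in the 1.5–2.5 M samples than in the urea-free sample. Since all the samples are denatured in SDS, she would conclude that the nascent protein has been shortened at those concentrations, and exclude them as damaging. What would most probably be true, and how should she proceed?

Reading faster migration as a shorter protein assumes that the band is a polypeptide whose mobility depends on its length. This band also contains a tRNA of roughly 25 kDa, so a change in either component could move it.

Simple loss of the tRNA by ester hydrolysis would produce a large drop to the free protein position, and the cold incubation and low-pH gel limit that reaction. Carbamylation should be slight over three cold hours. Urea in the sample can distort lanes, but such an effect should generally grow with concentration. Proteolysis remains possible, and a polyclonal antibody would still detect a trimmed chain, but the blot gives no particular evidence for it.

The RNA is the stronger suspect. An intact ribosome shields the tRNA, while moderate urea can loosen the ribosome without inactivating robust ribonucleases, traces of which often accompany ribosome preparations. Cutting the exposed tRNA would leave the complete protein attached to a smaller RNA fragment, giving a somewhat faster band. SDS added afterwards cannot reverse that. Altered tRNA folding is also conceivable, since SDS does not reliably unfold RNA, although heating in loading buffer would tend to erase such differences.

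Most probably the protein is intact and the tRNA has changed, with cleavage the likeliest cause, though this gel cannot establish it. She should digest aliquots of the urea-free and shifted samples completely with protease-free RNase A and compare the released chains. Identical mobility would place the change in the RNA, while a persisting difference would support protein shortening. Because tRNA exposure could itself signal a loosened ribosome, she should accept these urea concentrations for binding assays only if the nascent chain also still sediments with ribosomes after treatment.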